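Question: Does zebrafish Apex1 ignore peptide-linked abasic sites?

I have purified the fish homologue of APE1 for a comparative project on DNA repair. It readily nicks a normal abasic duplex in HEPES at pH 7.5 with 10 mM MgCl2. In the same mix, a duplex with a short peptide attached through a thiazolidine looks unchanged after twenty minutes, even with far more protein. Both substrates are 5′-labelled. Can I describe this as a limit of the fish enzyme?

Best answer: You could be blaming the fish for an effect of your buffer. Human APE1 also barely cuts this adduct under those conditions, mainly because of the high magnesium. Switch to 0.1 mM MgCl2 at pH 6.8, correct for EDTA carryover, and follow the adduct band for 40 minutes or longer against an enzyme-free sample. The human enzyme saturates near 20 nM and remains slow. Those figures may not transfer to zebrafish, so titrate yours. Then label the 3′ end and look for a slower, peptide-bearing fragment to confirm direct cutting.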